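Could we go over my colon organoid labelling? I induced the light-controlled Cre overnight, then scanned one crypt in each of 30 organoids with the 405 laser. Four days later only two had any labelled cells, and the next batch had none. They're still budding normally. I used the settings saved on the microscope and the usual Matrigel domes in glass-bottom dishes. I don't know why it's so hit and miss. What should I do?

My best bet is that the crypts are getting too little activating light. Saved settings may have been meant for imaging or flat cultures, and organoids sit at very different heights in a dome, so the dose varies. Patchy induction comes next, followed by loss of labelled cells before you look. Normal budding argues against serious toxicity.

I'd run one troubleshooting batch:

1. Check that your Cre suits 405 nm. PhoCl does, but Magnets and CRY2 systems respond better to repeated 450 to 488 nm pulses over hours.
2. Bring the organoids close to the glass. Seed in a thin Matrigel layer, or let fragments settle in cold Matrigel before it sets, and choose crypts within about 100 µm of the coverslip.
3. Run a dose series. Measure power at the objective, then try 1, 3, 10 and 30 times the saved exposure on about ten crypts each, keeping zoom fixed and scanning several planes through the base. With PhoCl, loss of green gives immediate feedback on light delivery, though it doesn't prove Cre release. Choose the lowest dose that labels without blebbing.
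4. Confirm expression in the crypts by fluorescent tag or Cre staining. If induction is by dox, try fresh stock at 1 to 2 µg/mL for 24 to 48 hours. For labelling with PhoCl and ERT2, titrate from about 50 nM (25 ng/mL) to limit leak, and scan promptly after washout. Mosaic expression suggests silencing, so sort expressing cells or thaw an earlier passage.
5. Include a dark dish and one lit entirely by LED. Good LED labelling points to your scan. If Cre is ER-caged, also try 1 µM 4-hydroxytamoxifen overnight, which bypasses light. If expressing cells still won't switch, test the reporter with plain Cre. If the reporter works and your Cre has PhoCl and ERT2 on both ends, the layout may be at fault, so try full-length Cre-PhoCl-ERT2-ERT2, which needs only one cleavage.
6. Save positions and image daily. Labels that appear and then vanish suggest you hit short-lived differentiated cells, so aim at the crypt base and keep Wnt activity high.

If single-crypt scanning stays unreliable and you only need clonal labels, use a low whole-dish light dose and follow the crypts that happen to be marked.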